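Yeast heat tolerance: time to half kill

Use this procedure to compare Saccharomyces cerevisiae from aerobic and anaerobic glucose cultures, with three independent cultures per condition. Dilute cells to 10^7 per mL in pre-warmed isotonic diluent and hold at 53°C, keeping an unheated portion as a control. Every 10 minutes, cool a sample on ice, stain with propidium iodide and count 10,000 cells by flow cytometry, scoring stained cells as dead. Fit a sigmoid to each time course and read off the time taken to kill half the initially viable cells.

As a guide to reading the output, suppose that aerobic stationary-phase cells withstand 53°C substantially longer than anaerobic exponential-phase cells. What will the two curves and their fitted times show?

The final number depends on a cell being heated, becoming leaky, staying leaky on ice and being counted. Dilution into pre-warmed liquid makes heating almost immediate, and chilling effectively stops it. Heat-killed yeast retain their walls and nucleic acids, so they remain countable and stainable, with few lost as debris. The unheated portion accounts for cells that were already dead.

The main uncertainty lies between injury and staining. A cell can lose metabolic activity or the ability to divide while still excluding propidium iodide, and a briefly leaky cell can reseal. Another dye or a colony count could therefore give different absolute times. To erase a substantial difference, however, staining would have to lag far longer in the sensitive cells than in the resistant ones. Sustained heating at 53°C damages both membranes and proteins, so a shift in the times is much more plausible than a change in their order.

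The counts then pass to the fit, which cannot recover what happened between samples. Exponential-phase cells have little trehalose and few stress proteins, and may be mostly stained by the first ten-minute sample. That would leave their midpoint poorly defined, although the contrast would remain obvious.

Both curves should rise from a low stained fraction towards complete staining. The anaerobic exponential-phase curve will rise early and give the shorter time to half kill, while the aerobic stationary-phase curve will show a longer shoulder or slower rise and give a clearly longer time. If the first heated sample is already well past halfway, the time should be reported as under ten minutes or resolved with earlier samples. The times describe loss of membrane integrity, and their difference reflects growth phase and oxygen supply together.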